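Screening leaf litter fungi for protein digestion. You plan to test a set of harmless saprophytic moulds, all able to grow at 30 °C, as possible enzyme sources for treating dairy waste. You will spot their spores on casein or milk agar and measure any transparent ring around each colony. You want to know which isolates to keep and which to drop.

The customary practice is to read the rings as plates leave the incubator, but a colony that has covered its own ring then looks inactive. Aspergillus oryzae does this at 30 °C. Treat it as a possibility in your moulds, and try a cold hold before dropping any.

1. Prepare Czapek-Dox agar with 1% skim milk instead of sodium nitrate. Weak A. oryzae producers can clear this medium yet show nothing on casein or on milk with 0.6% sodium nitrate. If you also want 1% casein plates, pour a separate set for each reading.
2. Spot 1,000 conidia per isolate in replicate. Add a known producer and leave some plates uninoculated.
3. Incubate at 30 °C, recording colony and clearing diameters on days 2 and 3.
4. On day 3, trace each colony's edge on the dish and transfer the plates to 4 °C for 7 days.
5. Measure both diameters again. Read milk plates as they are. Flood casein plates with 0.4 M trichloroacetic acid just before reading, wearing gloves and eye protection. Flooding ends that plate's assay.
6. Compare the colony edges with your tracings, and the final rings with the earlier ones.

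Is this certain to work? No. It gives readable halos in A. oryzae and distinguishes related strains whose activity differs severalfold. Its value for other fungi or small differences is unsettled, as is whether it improves on earlier reading or another length of hold. Some moulds keep growing at 4 °C, and a weak producer can remain negative throughout.

If colonies advance past the tracings or the known producer fails to clear, assay culture supernatants instead. If all isolates already clear far beyond their edges while warm, you can use that day's result. If any ring becomes readable only after refrigeration, adopt one fixed hold for the whole set, and test the supernatant of any valued negative before discarding it.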